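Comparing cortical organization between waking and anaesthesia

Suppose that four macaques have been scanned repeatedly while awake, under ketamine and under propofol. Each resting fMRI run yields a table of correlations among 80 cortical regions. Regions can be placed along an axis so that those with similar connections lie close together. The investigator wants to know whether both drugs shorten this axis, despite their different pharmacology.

The axis is the principal gradient, and its length, or range, depends on how similarity is constructed. Convention keeps 10% of each row and converts the cosine similarity c between rows to normalized angle, 1 − arccos(c)/π. Here that leaves eight connections per region and gives even unrelated regions an affinity of 0.5. Such an analysis can miss anaesthetic contraction, possibly because too much contrast is lost. The investigator might then wrongly conclude that only one drug shortens the axis.

First, choose a primary analysis before examining the conditions. Plain cosine at 10% density is a sensible candidate.

Second, and most importantly, schedule broad alternatives. Use normalized angle at 10%, 50% and 90% density, entered in BrainSpace as sparsity 0.9, 0.5 and 0.1. Include denser cosine versions without assuming that the gains add. Alpha can remain at 0.5 because its influence is small.

Third, establish that all affinity graphs are connected. Sparse cosine graphs sometimes split, driving eigenvalues towards one and making the scaling factor λ/(1−λ) enormous. The remedy is higher density for every run.

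Fourth, perform diffusion map embedding and subtract the smallest first-gradient score from the largest. Contrast each drug with waking under the same settings, allowing for repeated measurements of each animal.

Fifth, report standardized effects for all versions and examine whether their directions match. Where recovery or stimulation scans exist, test whether arousal reverses the contraction while control interventions do not.

Finally, calculate the second gradient's range and the dispersion, which sums the regions' squared distances from their centroid over three gradients. Either may reveal additional changes. Eigenmode-based hierarchical integration is another option for tracking arousal.

This guidance rests on few animals and one atlas, without a direct statistical test between pipelines. The planned alternatives let readers judge how well it holds in their own data.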